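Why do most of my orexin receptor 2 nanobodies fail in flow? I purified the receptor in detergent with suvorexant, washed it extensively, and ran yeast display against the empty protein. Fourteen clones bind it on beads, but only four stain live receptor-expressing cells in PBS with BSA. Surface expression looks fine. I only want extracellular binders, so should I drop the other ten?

Best answer: Keep them for now. Some extracellular nanobodies bind cells only with a particular drug in the pocket, often the purification drug, however thoroughly you removed it. Retest all fourteen with vehicle, suvorexant itself, an agonist, and two dissimilar antagonists. Preincubate with 10 µM ligand, stain with 250 nM nanobody, and maintain saturation, typically at 5 µM, through washes and acquisition. Compare against receptor-negative cells given the same ligand. If wells are scarce, prioritize vehicle and suvorexant, because an analog may fail. Test persistent negatives on permeabilized cells before calling them intracellular.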